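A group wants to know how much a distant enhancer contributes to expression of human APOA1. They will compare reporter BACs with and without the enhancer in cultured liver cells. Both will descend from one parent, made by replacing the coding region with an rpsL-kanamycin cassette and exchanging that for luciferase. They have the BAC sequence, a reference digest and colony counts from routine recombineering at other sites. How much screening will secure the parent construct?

A usable colony requires correct recombination followed by intact propagation in E. coli. If these have probabilities r and s, screening N colonies yields roughly N × r × s usable clones, ignoring how losses alter the pool of colonies.

Routine efficiencies inform r, but s can depend on the locus and the cassette's orientation. The cassette's own promoter does not guarantee stability, and its later removal cannot rescue an intermediate that never grew. When s is near zero, increasing N achieves little, so the variable to change is orientation.

At human transthyretin, the workable direction is opposite to the gene. That is evidence from a single locus, with no known mechanism, so APOA1 calls for both designs:

1. Amplify the cassette twice with identical 50-base homology arms, exchanging the 24-base cassette-binding segments between primers.
2. Screen both junctions by PCR, and check positives by pulsed-field digest.
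3. Retransform into a fresh streptomycin-resistant host, and keep a version whose digest and streptomycin sensitivity survive regrowth.
4. Exchange in luciferase in APOA1's direction, retransform, digest and sequence before deleting the enhancer.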